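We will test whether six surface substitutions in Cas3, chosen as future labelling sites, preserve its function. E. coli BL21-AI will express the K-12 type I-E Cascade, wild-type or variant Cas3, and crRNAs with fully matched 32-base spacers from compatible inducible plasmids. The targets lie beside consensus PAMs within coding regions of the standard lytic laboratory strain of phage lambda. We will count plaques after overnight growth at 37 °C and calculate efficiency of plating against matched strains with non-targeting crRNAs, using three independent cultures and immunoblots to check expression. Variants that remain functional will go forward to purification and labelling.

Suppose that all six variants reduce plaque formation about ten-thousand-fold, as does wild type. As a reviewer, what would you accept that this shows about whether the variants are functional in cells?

Protection from lambda is informative here only if it depends on the Cas3 being tested. Cascade can bind DNA and repress transcription without Cas3, which would be a serious concern if the spacers targeted essential promoters. These targets lie in coding regions, where binding alone is a much weaker obstacle, and I would not expect it to reduce plating of a replicating lytic phage ten-thousand-fold. BL21-AI lacks its own Cas3, so a host copy cannot cover for a dead variant. Lysogenic immunity is not a plausible explanation with a lytic phage, and the matched non-targeting strains account for expression burden and general differences in susceptibility.

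The remaining plaques need more thought. A lambda stock contains rare phage with changes in the PAM or seed, and these can plate however active Cas3 is. Plaques may also arise where some cells in the lawn have lost a plasmid or induced poorly. An efficiency of plating near one in ten thousand could therefore be a floor set by the phage stock or the lawn. A variant several times slower than wild type might still stop every susceptible phage and give the same count, especially when overexpressed. The immunoblots can show that a variant is not compensating through greater abundance than wild type, but they cannot show that Cas3 is limiting.

Similarly, a blot counts folded and misfolded protein alike, while protection may need only a modest active fraction. This limits conclusions about specific activity, but it does not make inactive protein look functional. The authors' stated purpose is to choose variants worth purifying, and that requires only evidence that the substitutions have preserved useful activity.

I would accept, with good confidence, that all six variants support Cascade-directed interference in cells under these expression conditions. The text should describe them as functional in this assay, without claiming wild-type rates of unwinding or degradation. I would request no further experiment before they go forward to purification and labelling.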